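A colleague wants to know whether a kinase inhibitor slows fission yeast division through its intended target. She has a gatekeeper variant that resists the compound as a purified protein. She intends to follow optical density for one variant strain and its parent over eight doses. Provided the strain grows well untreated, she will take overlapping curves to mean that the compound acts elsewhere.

Healthy growth cannot vouch for the enzyme. Malaria parasites grow normally with a resistant CDPK1 gatekeeper mutant of about half the usual activity, and they stay at least as drug-sensitive as wild type.

She should compare how well equal amounts of each yeast kinase phosphorylate a separate substrate. She also needs a second independent strain to expose clonal quirks, an unrelated drug to expose general sensitivity changes, and a readout of kinase inhibition in treated yeast. If a fully active variant keeps working while both strains stop dividing, and the unrelated drug shows no shift, she can report action elsewhere.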